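Shine ultraviolet B repeatedly on one face of a pigmented mouse ear, and the deep skin of the shaded face loses melanin. Nobody knows why. Using that face as the reference exaggerates the exposed face's gain, so sham-treated animals are needed.

Likewise, long treatment with certain inhibitors of the enzyme AKT can lower its total amount. Dividing phosphorylated AKT by this shrinking total inflates the result, so each is measured against an independent loading control.

Both ratios mislead because a built-in standard was trusted untested.

**Exercise.**

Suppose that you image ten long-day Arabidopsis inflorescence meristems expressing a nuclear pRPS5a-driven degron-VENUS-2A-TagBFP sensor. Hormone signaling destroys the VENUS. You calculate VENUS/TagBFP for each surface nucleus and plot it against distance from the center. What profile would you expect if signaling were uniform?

**Solution.** This plan also relies on an internal standard, and any unrelated change in proportion will pass for a response. TagBFP corresponds to the shaded face and to total AKT, although here the channel responsible is uncertain. Expect a central dip, which would falsely suggest stronger stem-cell signaling.

The direction comes from observation: this reporter's ratio falls at the center even without a degron, for unknown reasons. Image a matched nondegradable line identically. Divide each control meristem's ratios by its peripheral median, average across plants at matched positions, and display this baseline beside the sensor profile. Only a dip convincingly deeper than the control's supports higher central signaling.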